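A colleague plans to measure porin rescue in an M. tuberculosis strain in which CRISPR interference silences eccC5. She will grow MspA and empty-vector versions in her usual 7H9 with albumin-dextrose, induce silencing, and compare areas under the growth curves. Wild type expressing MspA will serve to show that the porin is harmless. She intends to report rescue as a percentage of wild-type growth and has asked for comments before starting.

The plan needs a pilot, because a porin that is harmless in wild type can still burden a knockdown. An M. tuberculosis eccD5 knockdown with MspA lags unrepressed in albumin-free glycerol 7H9, where wild type with MspA is healthy. Normal 7H9 amounts of zinc or copper each inhibit that knockdown, and iron does not. Her target, silencing system and supplement differ, so she may escape this. If she does not, her percentage will understate rescue.

She should grow her two uninduced knockdown strains, with identical antibiotics, in her usual broth and in homemade base containing 0.5% glycerol and 0.01% tyloxapol. The latter should lack zinc sulfate, copper sulfate, ferric ammonium citrate, sodium citrate and albumin-dextrose. Taking out copper alone would be a poor test, as any zinc inhibition would remain.

If MspA causes no delay in her usual broth, she can proceed there and examine metals should silencing reveal only partial rescue. If the delay appears only in that broth, she should move all strains, including wild type, to medium without added zinc or copper.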